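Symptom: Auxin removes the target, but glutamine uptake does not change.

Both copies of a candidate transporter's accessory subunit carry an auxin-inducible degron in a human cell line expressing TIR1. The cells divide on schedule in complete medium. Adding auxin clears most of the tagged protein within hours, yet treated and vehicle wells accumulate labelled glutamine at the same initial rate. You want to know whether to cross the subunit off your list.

Possible cause: The vehicle wells may be defective too. Degrons can cause degradation without auxin, and a tag can interfere with function. Dividing treated by vehicle cancels whatever activity was already lost, while plentiful nutrients can keep growth normal.

Check: Plate the unedited parental cells beside the degron line at matched density, each with auxin and with vehicle. Measure absolute initial uptake per cell. First divide the degron line's vehicle rate by the parent's vehicle rate. Then divide the degron line's auxin rate by its own vehicle rate. If auxin does not affect the parent, multiplying these ratios gives the fraction of normal uptake remaining. Put confidence intervals on all three values.

Action: A low first ratio means the line was impaired before treatment, so keep the subunit on your list. Compare its abundance with the parent's using an antibody to the native protein, and test independent clones and tagged cells lacking TIR1. If both ratios are near one, the subunit may be uninvolved, redundant or sufficient in small amounts. Test a knockout before dismissing it.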